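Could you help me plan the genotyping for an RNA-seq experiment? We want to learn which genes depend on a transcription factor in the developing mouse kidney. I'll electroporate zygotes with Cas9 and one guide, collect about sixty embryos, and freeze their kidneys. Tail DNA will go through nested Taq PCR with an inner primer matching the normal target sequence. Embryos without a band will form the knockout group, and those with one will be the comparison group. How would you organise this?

Tune the inner PCR before assigning any kidneys. With the customary 1.5 mM MgCl₂, small indels can still yield a band, so true knockouts could enter your comparison group and dilute the expression differences. In mice, 0.8–1.0 mM suppresses most indels close to the cut. Hotter annealing can be enough as well, but labs get different results, so compare the two at your locus.

1. Amplify 400–500 bp around the target at normal magnesium, and confirm that every embryo gives a product.

2. Lay a 20-base inner primer along the protospacer, with its 3′ end just before the PAM or on the PAM's first base.

3. Make first-round controls from wild type, a sequenced mutant with a one-base indel near the cut, and that mutant mixed with 1% wild type.

4. Put these through an annealing gradient in your usual mix, including 4 °C above the primer's Tm.

5. In parallel, supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Per 25 µl, use 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product with your primers. Run 40–45 cycles, annealing near or above the Tm. Hold dNTPs fixed, since they bind magnesium. The fine spacing matters because even wild type can vanish at 0.75 mM.

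6. Adopt a condition that repeatedly leaves the mutant blank and detects the 1% mixture. If none does, move the primer, try HiDi polymerase with its own magnesium titration, or sequence all sixty.

7. Screen the embryos with all three controls on each plate, and sequence the negatives, because in-frame alleles may still work.

A one-base insertion ten bases from the PAM can still pass as normal, so take your comparison kidneys from mock-electroporated embryos. Make the knockout libraries from band-negative embryos whose alleles are all frameshifts.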